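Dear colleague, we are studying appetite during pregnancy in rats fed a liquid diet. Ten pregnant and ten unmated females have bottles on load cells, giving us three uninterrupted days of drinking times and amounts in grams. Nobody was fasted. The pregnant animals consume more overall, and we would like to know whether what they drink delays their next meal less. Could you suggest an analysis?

Base the comparison on how full each rat is when she stops drinking. Dividing intervals by meal weights ignores diet remaining from earlier meals and treats baseline waiting as an effect of the latest one.

Set fullness to zero after a long pause, then update it at every meal: F = max(0, √F_previous − k × gap/2)² + grams, where gap is the preceding pause. Choose a single k that best predicts held-out intervals in the unmated females, and rerun with half and one and a half times that value.

Pair each complete interval with the F at its start. Fit `interval ~ F * pregnancy + (1 | rat)` separately for light and dark, carrying F through the transitions. A shallower slope means less delay per gram, while a lower intercept means less baseline waiting. Compare predicted intervals at equal F too.

The support comes chiefly from rats on chow, so check your liquid-diet fit against a moving average. Pregnancy may also change emptying, which you must measure before concluding that sensitivity differs.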